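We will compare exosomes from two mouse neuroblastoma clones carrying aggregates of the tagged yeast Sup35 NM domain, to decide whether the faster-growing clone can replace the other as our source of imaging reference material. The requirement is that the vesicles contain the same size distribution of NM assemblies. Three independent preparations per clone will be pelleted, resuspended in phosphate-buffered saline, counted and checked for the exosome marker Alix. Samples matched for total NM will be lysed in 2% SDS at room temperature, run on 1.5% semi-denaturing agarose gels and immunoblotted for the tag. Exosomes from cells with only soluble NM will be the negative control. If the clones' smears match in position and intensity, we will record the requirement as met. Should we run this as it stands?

I need to know whether matching smears would mean matching assemblies inside the vesicles. The sampling looks adequate: three independent preparations show the variation within each clone, and matching total NM makes intensities comparable. The soluble-NM control should reveal any smear produced by unaggregated protein during handling. I expect 2% SDS to open the vesicles fully, and room temperature should spare the amyloid core.

That last point makes me ask what the SDS does not spare. Semi-denaturing gels work for yeast prions because the detergent takes large aggregates apart, stripping associated proteins and breaking contacts between fibrils, while the resistant polymers survive. That is useful when polymer length is the question, as in distinguishing prion variants. Here the requirement concerns the assemblies as the vesicles contain them, and the material is for imaging, where a bundle of fibrils is one large, bright object.

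Could the two measures diverge? Suppose one clone packages short polymers singly and the other packages the same polymers in clusters of ten. At equal total NM, both would give the same smear in position and intensity, although one contains a tenth as many objects, each ten times as massive. The lysis would erase the difference before the gel started.

I can't find anything in the plan that excludes this. Alix supports vesicle identity, and particle counts give vesicle number, but neither reports how the cargo is organised. The negative control has no assemblies to take apart. Nor can I assume that separate clones bundle or package NM alike, particularly when they already differ in growth. They may well match, but this test could pass them either way.

So I need a size measurement that keeps those contacts. Opening the vesicles with a mild non-ionic detergent and separating the contents by sedimentation velocity should retain much more of the higher-order structure, and it can use the same preparations and tag antibody.

I would not run this as it stands. I would keep the gel as a comparison of SDS-resistant polymers, add the native gradient on an aliquot of each preparation, and record the requirement as met only if both profiles agree between clones within the variation among preparations.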